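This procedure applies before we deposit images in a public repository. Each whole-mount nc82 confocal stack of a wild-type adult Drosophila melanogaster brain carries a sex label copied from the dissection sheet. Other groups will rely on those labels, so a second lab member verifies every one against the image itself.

1. Study known-sex stacks at matching depths, because informed observers can approach 100% accuracy on good stains without registration.
2. Inspect the ring around the mushroom body peduncle, the arch above the central complex, and their lateral junction first. Their enlargement identifies males more reliably than glomerular size does.
3. Check the pars intercerebralis region at the dorsal midline, since it is also larger in males.
4. Qualify blind on fresh, known-sex brains, because the supporting evidence comes from one laboratory.
5. Score each submission before reading its label, so that the label cannot sway you.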